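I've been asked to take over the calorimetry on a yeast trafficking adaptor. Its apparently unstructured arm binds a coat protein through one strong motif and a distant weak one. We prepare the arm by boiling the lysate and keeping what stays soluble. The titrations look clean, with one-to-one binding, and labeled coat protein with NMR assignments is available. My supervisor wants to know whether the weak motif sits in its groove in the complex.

Overall binding can stay strong when a weak motif stops engaging, because the anchor supplies most of the affinity. Boiling may have disrupted local structure that aligns the motifs, and cooling need not restore it. I'll purify the arm cold, without denaturants, alongside a weak-motif deletion. Then I'll saturate the labeled coat protein with each and compare the groove's NMR signals, which report on that site. Such damage is not established for this arm, so I'll test boiled material too, using the native batch as my reference.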